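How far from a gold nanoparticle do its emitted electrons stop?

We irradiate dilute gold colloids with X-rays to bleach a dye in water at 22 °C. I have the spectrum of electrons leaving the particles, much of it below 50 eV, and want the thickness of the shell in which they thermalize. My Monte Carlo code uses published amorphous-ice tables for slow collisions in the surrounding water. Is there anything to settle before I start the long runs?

Best answer: Change the elastic table first, or your shell will probably be too thick. Ice values, even properly used as isotropic momentum-transfer cross sections, turn electrons too seldom for the liquid. Distances can come out severalfold too long, especially below 20 eV, and a multiplier tuned at one energy fails at others.

Below 100 eV, take elastic mean free paths λ derived from liquid-microjet photoelectron measurements and ab initio calculations, along with their own angular distributions. Set σ = 1/(nλ), with n = 33.4 nm⁻³. Draw θ by inverting the cumulative distribution of (dσ/dΩ)sin θ, and draw the azimuth uniformly. Verify that σ(1 − ⟨cos θ⟩) returns the liquid momentum-transfer value. Your ice vibrational losses can stay.

Experience differs between labs, so test this in plain water before adding gold. Electrons below 2.5 eV should reproduce photoinjection distances, and those at 8–14 eV should approach the radiolysis root-mean-square separation of 7–8 nm. If 5–15 eV electrons still overshoot, examine transient anion capture before touching the elastic data again.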